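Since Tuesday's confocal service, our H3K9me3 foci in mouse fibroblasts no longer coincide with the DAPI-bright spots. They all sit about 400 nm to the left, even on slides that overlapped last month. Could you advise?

This is almost certainly a channel registration error from the service, since your old slides show it too. The likeliest cause is misalignment of the 405 nm laser, which often has its own coupling optics. A moved dichroic or reset software correction could also do it.

1. Image 100 to 200 nm multicolor beads, such as TetraSpeck, with your usual objective and settings. Take a z-stack to catch any axial shift too. The same offset on beads confirms that it is the instrument.
2. Compare the channels. If only blue is displaced, the 405 path probably needs realigning. If the shift disappears when all channels use one main dichroic, use that configuration for now.
3. Try another objective. If the shift disappears, reseat the original and remove any DIC prism. Also compare old and new acquisition settings, and restore any lost channel correction.
4. Send the engineer the bead images and ask for realignment under the service. With a good high-NA objective, lateral offsets should be below about 100 nm at the field center.

Images taken since Tuesday should be recoverable. Measure the offset on beads and apply that translation in Fiji, keeping the originals. Avoid aligning on the foci themselves, which would assume the overlap you are measuring. Please also tell the facility manager, as other users may be affected.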